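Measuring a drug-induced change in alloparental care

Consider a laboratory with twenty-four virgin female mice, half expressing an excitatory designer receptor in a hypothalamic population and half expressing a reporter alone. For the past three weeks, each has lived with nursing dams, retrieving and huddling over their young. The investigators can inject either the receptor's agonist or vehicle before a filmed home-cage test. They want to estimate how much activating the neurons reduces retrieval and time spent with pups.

A baseline followed by a counterbalanced crossover suits this experiment. Before choosing it, the investigator should ask whether the baseline could itself change the animal. In a female that has never encountered pups, it can. A single undisturbed meeting may establish care that a manipulation can no longer suppress, as appears to happen with perifornical urocortin-3 stimulation. Naive females are therefore better tested with the manipulation present from the first encounter.

The females here have already spent three weeks caring for young. Although they are virgins, they are experienced, and there is no first encounter left to protect. The standard procedure applies.

1. Habituate the animals to handling, injection and the test cage, and keep their housing routine constant.
2. Record baseline tests until performance is steady, typically over two or three days.
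3. Randomly assign half of each group to agonist first and half to vehicle first. Keep the injection-to-test interval fixed, and allow enough time between sessions for washout.
4. Place two pups aged one to four days opposite the nest and record five minutes from first snout contact. Stop immediately if a pup is bitten.
5. Score the fraction retrieved, retrieval latency and time in the nest with pups without knowing the treatment. Treat the latencies of non-retrievers as censored.
6. For retrieval fraction and nest time, calculate vehicle minus agonist for each female. Subtract the mean difference in reporter controls from the mean difference in the receptor group, and report a confidence interval.
7. Check for order effects, sedation and misplaced expression.

The reporter group accounts for actions of the drug that do not depend on the receptor, while counterbalancing accounts for drift across days. The resulting estimate describes suppression of established care, and should be reported as such.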